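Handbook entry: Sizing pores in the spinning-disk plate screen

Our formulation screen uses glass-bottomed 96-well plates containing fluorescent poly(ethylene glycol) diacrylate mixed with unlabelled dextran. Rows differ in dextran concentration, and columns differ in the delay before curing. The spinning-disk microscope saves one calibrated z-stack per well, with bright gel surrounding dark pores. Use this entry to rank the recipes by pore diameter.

1. Browse each well for bright droplets inside pores. Distance maps treat these as walls, so one central speck can halve a diameter and demote a recipe despite perfect segmentation.
2. Compensate for depth attenuation, threshold, and archive the mask, because phase fractions must include the droplets.
3. Find gel components wholly enclosed by pore space using 3D connectivity. Filling individual slices would erase real struts. Inspect components touching the image boundary, which may connect outside it.
4. **Convert confirmed islands to pore in a duplicate mask**, so that distances reach the true walls. Log their volume fraction.
5. Run mean local thickness on both masks in all wells, keeping the ranking consistent. Label it as a volume-weighted diameter.
6. Hand-measure across pores, ignoring droplets, because this correction is largely untested. Include clean wells to expose any method offset. Where droplets merge with walls, enter flagged manual values.
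7. Check that pores fit within the z-range, since truncation distorts sizes. Otherwise, acquire deeper stacks or use in-plane widths for the whole plate.
8. Plot size against delay, and reopen any row that suddenly lags, as inclusions can imitate slower growth.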